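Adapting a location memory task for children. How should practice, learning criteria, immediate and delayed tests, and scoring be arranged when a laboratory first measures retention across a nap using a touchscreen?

I'd have each child do nap and quiet wake sessions about a week apart, at the same time of day, counterbalancing order and picture sets. These starting values suit ages three to five.

1. Practice with three spare pictures until the child places all three correctly. Use tapping, since dragging is harder.
2. Teach nine pictures in a 3 by 3 grid, or twelve for older preschoolers, naming each aloud.
3. Repeat recall with feedback until about 70% are correct, stopping after four rounds. Record the rounds needed.
4. Test every picture immediately, in random order and without feedback, to get a baseline.
5. Allow about two hours for sleep or quiet play. Retest 30 minutes after that period so grogginess clears, matching the delay across conditions.
6. Score proportion correct and analyze delayed performance adjusted for baseline. Save touch coordinates too, and decide beforehand how to handle failed learning or missed naps.

For school-age children, try 15 to 20 pictures with free placement and median distance error, which is more sensitive. Include a few visible targets to measure pointing accuracy. Also score the distance between each picture's immediate and delayed placements, since children may retain a slightly wrong location, and error alone can hide that stability. Trust this score only if, with conditions pooled, it is smaller than delayed error for most children.

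Pilot five or six children, adding pictures if they approach ceiling. Record nap habits, since habitual nappers tend to lose more when kept awake, and ignore touches briefly after each response so double taps don't skip trials.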